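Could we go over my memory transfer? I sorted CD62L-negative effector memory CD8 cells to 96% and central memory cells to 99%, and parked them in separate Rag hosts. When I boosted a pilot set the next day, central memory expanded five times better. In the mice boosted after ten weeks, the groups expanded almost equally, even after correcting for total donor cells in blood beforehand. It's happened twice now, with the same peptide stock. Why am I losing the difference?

Most likely your effector memory group is no longer effector memory. Ten weeks of proliferation in Rag hosts can change its composition, which total donor counts won't reveal.

1. Contaminating central memory cells may have taken over, since up to 4% is ample. Double sort, adding CCR7 or CD27, and keep cells cold to limit CD62L shedding.
2. True effector memory cells may have regained CD62L, which cleaner sorting won't prevent.
3. Lymphopenia may have pushed central memory cells toward an effector phenotype.

First, stain donor cells in unboosted spleen and nodes for CD62L to see which group shifted. Then spike double-sorted effector memory cells with 4% congenically marked central memory cells. Takeover by the spike indicates outgrowth, while unmarked CD62L-positive cells suggest conversion.

To preserve the difference, use intact congenic hosts and boost earlier.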